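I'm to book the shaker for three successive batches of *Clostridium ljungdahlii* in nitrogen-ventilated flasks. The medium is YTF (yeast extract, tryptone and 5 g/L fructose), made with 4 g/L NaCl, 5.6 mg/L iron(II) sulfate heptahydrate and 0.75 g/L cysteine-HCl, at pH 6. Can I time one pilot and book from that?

I'd be accepting the pace in one recipe as the organism's own. When food lacks a supporting ingredient, poor growth gets blamed on something else. Separated, early-weaned mouse pups are underweight on recovery gel but near normal on moist chow, so their apparent separation stress may be malnutrition.

For that to inflate my booking, something must run out before the sugar. In plain YTF, iron does: metabolism levels off and the batch takes about twice as long.

Does this recipe leave that gap? At 278 g/mol, 5.6 mg/L of the sulfate gives 20 µM iron, which is the addition that relieves the shortage at this fructose concentration in ventilated flasks. So it doesn't.

I'll make the medium as written, time the pilot to fructose exhaustion, expecting about a day, and book three slots of that length plus turnaround.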